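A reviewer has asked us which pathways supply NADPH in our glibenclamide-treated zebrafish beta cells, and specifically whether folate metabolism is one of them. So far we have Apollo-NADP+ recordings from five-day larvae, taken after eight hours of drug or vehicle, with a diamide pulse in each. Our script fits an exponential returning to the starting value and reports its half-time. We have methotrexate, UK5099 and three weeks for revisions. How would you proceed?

Hold back the methotrexate until the last of the eight glibenclamide hours, then give 50 µM. With exposure throughout, the folate effect vanishes, possibly because NAD kinase is inhibited and the stressed cells never enlarge their NADP+ pool. Don't compress the stress period either, as the adaptation needs time to develop.

Next, change your script. Acute methotrexate makes recovery incomplete, and a curve forced back to its starting value will misreport that as slowness. Fit the phases separately, report end-of-washout anisotropy minus the pre-diamide value, and calculate half-time from the recovery each larva actually achieves.

Run 10 to 15 stressed larvae each with vehicle, final-hour methotrexate, eight-hour methotrexate and final-hour 200 µM UK5099, alongside unstressed controls. UK5099 should slow recovery, reflecting pyruvate cycling. Final-hour methotrexate should depress the plateau without detectably altering half-time. Verify that diamide produces comparable drops, and inspect the raw baselines too.

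Tell the reviewer that this is pharmacological evidence. Present NAD kinase as a possible explanation unless you can measure the NADP pools within your three weeks.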